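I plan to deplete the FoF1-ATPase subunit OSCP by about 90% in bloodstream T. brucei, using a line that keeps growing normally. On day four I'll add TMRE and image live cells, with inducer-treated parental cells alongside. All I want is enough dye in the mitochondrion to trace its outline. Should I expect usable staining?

Any effect of the inducer itself on staining will show in your parental cells, so set that aside. More interesting is that you are viewing a weakened system through an output that needs little of it, which can make serious damage invisible. In prostate cancer cells, similarly, strong stress hides the delay in RNA granule assembly caused by androgen receptor knockdown, probably by overriding the receptor's contribution.

This misleads only if normal output is taken to mean normal machinery. Were you judging the ATPase, you would test sensitivity to carboxyatractyloside, which blocks its ATP supply and exposes partial loss much better than oligomycin does.

But you only want an outline, and a potential maintained by few complexes loads dye perfectly well. Expect usable staining, and image on day four as planned, with no drug assay.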